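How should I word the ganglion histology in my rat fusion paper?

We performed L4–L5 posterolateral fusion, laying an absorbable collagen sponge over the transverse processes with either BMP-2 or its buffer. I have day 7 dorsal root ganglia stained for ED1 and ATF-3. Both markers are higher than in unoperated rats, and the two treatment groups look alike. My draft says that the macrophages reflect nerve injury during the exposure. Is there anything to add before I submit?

Best answer: Change that sentence, because every operated rat also received a sponge. Macrophages clear absorbable collagen, and a buffer-soaked sponge can recruit them to ganglia and nerves that it probably never touches. ATF-3 cannot settle the cause, since the operation alone can induce it just as strongly while drawing fewer macrophages.

With your present groups, write: "Macrophages increased in both implanted groups, with no detectable added effect of BMP-2. The buffer-soaked sponge is a likely contributor, although our design cannot separate it from surgery."

To separate them, proceed as follows.

1. Run surgery alone, sponge with buffer, and sponge with BMP-2, using an identical exposure. The first group is the essential addition. Unoperated or contralateral tissue supplies only a baseline.
2. Collect tissue around days 1, 3 and 7 to catch early injury, drug-related inflammatory transcripts and later macrophage accumulation, respectively.
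3. Count ED1-positive cells per tissue area in both ganglion and spinal nerve. Bulk CD68 mRNA can blur a difference that counts reveal.
4. For each outcome, calculate surgery alone minus baseline for the surgical effect, buffer sponge minus surgery alone for the implant effect, and BMP-2 sponge minus buffer sponge for the added drug effect.
5. Interpret the two stains separately. If the sponge adds macrophages without adding ATF-3, surgical injury is an inadequate explanation.
6. Check timing and inflammatory genes before calling the cells harmful. Macrophages that arrive after pain subsides, without an inflammatory signature, may serve resorption or repair.

The evidence for this effect is limited, so estimate its size with your own sponge. It may not apply to implants enclosed in the disc space. Your implant effect will also include the acidic buffer unless you add a saline-soaked sponge group to distinguish them, and claiming a drug–carrier interaction would require BMP-2 without a sponge.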